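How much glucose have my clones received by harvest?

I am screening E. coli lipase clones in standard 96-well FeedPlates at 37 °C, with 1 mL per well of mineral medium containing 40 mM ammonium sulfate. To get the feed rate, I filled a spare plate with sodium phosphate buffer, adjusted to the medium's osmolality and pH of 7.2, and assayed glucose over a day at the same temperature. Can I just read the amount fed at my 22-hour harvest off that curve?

Best answer: Your readings arise as water enters the silicone by osmosis, dissolves embedded crystals and lets glucose out. With this matrix, the measurable amount also depends on ammonium, which roughly halves it by about 20 mM and has little further effect above that. Ammonia may react with glucose inside the silicone, although this is unproven. Your medium has 80 mM ammonium and your buffer has none, so expect your curve to be about twice too high despite the matching.

Repeat the calibration in your complete medium, ammonium sulfate included, without cells. Harvest three separate wells per time point across the run, and weigh to correct for evaporation. Convert concentrations to glucose mass m, then fit m = v × t + m0, where v is the rate and t is time. Leave m0 free because it captures the initial burst, and omit points above about 13 mg, where release saturates. Evaluate that line at 22 hours.

In the cultures, confirm glucose limitation by near-zero residual glucose and a low oxygen transfer plateau after the batch phase.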